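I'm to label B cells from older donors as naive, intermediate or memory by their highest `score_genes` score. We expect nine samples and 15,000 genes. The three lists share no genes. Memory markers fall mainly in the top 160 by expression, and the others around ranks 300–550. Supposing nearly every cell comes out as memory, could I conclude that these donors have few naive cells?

Shared markers would be the obvious worry, but these lists have none. What bothers me is that they differ in abundance, and a score that tracks a background trait singles out whoever has most of it. Template-scaled dopamine scans do this to small heads, sampling only the striatum's brightest core and overstating binding.

My equivalent of head size is position in the top control bin. That bin is too broad to match its genes, so roughly its first 200 score high and the remaining 400 low. The resulting offsets could make memory win even in naive cells. So no, I couldn't infer depletion.

I'll use Adjusted Neighborhood Scoring from the start. That means pooling the samples, ranking genes by mean log-normalized expression, dropping markers in the top 50, and subtracting from each marker its closest-matching window of 100 non-signature genes. I'll label by the highest average. Since those scores are relative to the cells included, I'll want flow cytometry before claiming depletion.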